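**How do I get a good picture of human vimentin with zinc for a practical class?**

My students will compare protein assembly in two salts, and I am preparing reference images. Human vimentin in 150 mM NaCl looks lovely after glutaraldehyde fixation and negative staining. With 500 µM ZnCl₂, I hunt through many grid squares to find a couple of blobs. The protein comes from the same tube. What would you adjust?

The usual remedy is to load more protein or let it adsorb longer, but that assumes the grid retains a fair sample of the reaction. With zinc, vimentin can build long, thick bundles that are obvious optically even when fixed grids hold almost nothing. Nobody should score assembly from those blobs alone.

Have the class use a microscope slide as the reaction vessel. Supply 10 µM vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. Students pipette 5 µL onto the glass, mix in 5 µL of 1 mM ZnCl₂ and lower a coverslip. After a quarter of an hour at room temperature, they look by differential interference contrast, starting at low power. There must be no blotting, washing or drying. Provide blanks lacking zinc or protein, and a fluorescent demonstration with FITC-labelled and unlabelled vimentin at 1:4.

Rehearse with several zinc levels, including 2.5 mM final, since the strongest evidence is for hamster vimentin at that concentration. Retain your NaCl electron micrographs, because students cannot resolve single filaments optically. Also explain that these doses far exceed free zinc in cells.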